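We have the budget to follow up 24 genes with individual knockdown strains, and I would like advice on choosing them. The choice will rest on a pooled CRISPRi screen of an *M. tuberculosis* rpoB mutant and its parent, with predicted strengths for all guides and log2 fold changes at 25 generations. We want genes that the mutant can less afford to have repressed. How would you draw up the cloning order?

Get the candidate pool right before allotting places. If you take the top 24 by area between the curves, you can lose genes that are already very sensitive in the parent and worsen in the mutant, because some of them have no dose response.

Retain the flat, heavily depleted genes, and fit log2 fold change f against strength without pinning the curve to the origin. Calculate both area and f_mutant(0) − f_parent(0), where a negative value means the weakest knockdown is predicted to hurt the mutant more. Admit a gene if either 95% posterior interval excludes zero in the direction you want.

A call made only at zero strength might come from an unstable intercept, so look at its raw weak guides before spending money. Their depletion gap between strains should be consistently larger, across several guides, than the gap for similarly depleted guides targeting uncalled genes.

Note which score called each candidate, then fill the 24 places from both the area hits and the zero-strength hits that the raw guides support.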